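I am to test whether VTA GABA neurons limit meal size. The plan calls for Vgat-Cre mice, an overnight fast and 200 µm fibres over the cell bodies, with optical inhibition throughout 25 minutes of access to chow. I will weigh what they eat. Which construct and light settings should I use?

I'd be relying on an initial effect to persist, and prolonged exposure often delivers less than its beginning promises. Lung cells grown for weeks in chromate can hold less chromium than after one day, despite fresh doses, and nobody knows why. If my inhibition similarly sags, most eating will happen with the neurons active, and I'll underestimate their contribution.

Published photocurrents won't settle this. In these neurons, eArch3.0 can fade inside a minute, whereas eNpHR3.0 can last 30 minutes. That difference is unexplained and not every lab finds it, so I'll choose eNpHR3.0 and verify it. I'll inject about 0.5 µL of Cre-dependent AAV5 per side, wait four weeks, and use 10 mW at 561 nm. In an optrode pilot, comparing feeding with and without light, suppression at minute 25 should roughly match that at onset.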